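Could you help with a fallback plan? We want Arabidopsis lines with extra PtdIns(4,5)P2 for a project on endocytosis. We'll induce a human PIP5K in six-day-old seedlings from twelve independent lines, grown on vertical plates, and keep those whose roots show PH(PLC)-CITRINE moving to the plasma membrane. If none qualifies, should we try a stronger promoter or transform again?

Before either, look at what a line must do to qualify. It has to make the product, and the product then has to capture a probe. Whenever a test demands a second event, samples that manage only the first are scored with the duds.

Enzymologists meet this with domains that activate amino acids. A working domain can be silent in an isotope exchange assay, probably because that assay needs the reaction to run backwards too.

Your second event is sensor recruitment, so you risk rebuilding lines that already work. In Arabidopsis roots, PH(PLC)-CITRINE can stay cytosolic even when this kinase raises PtdIns(4,5)P2 massively. The reason is unresolved, though native proteins may compete for the lipid.

Keep all twelve and measure their lipids, induced and mock-treated, beside the parent. Use at least three replicates of three seedlings, label each for about 20 hours with 10 µCi of ³²P-orthophosphate, and quantify the extracts after thin-layer chromatography. Retain lines with parent-like mock levels in which both PtdInsP2 and its ratio to PtdInsP rise reproducibly beyond the parent's response. For supporting images, look for the PtdIns4P sensor PH(FAPP1) leaving the membrane as the substrate is consumed.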